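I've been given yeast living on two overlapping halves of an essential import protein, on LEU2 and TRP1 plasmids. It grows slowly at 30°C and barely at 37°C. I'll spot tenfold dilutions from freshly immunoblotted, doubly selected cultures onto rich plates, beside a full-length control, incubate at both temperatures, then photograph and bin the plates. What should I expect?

A sickly strain with repeated sequence makes me think of takeover by cells that escape their burden. With yeast editing plasmids carrying a duplicated promoter, large colonies are often unedited, probably because recombination has freed them. Similarly, one night's expansion of a split strain in rich broth can bring back full-length protein.

But takeover needs the escapees to be propagated into the material being tested. My cells stay selected until spotting, then grow where they land, and nothing is taken from the plates. That is an ordinary endpoint test, for which rich agar is fine. I'll go ahead, expecting weaker spots than the control at 30°C and hardly any growth at 37°C.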